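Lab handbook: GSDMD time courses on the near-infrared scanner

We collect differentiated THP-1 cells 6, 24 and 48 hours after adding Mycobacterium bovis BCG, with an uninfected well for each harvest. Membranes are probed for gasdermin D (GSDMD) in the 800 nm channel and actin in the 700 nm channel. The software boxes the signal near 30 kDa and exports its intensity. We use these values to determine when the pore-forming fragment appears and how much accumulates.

Accepting the automatic box can make activation look too large or too early. In mycobacteria-infected THP-1 cells, it may enclose two GSDMD bands, only one matching the pore-forming fragment. Pooling equal bands doubles the reading, and a second antibody can recognize both.

1. Make a standard by giving differentiated THP-1 cells 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. This generates the canonical fragment, which a ladder cannot locate precisely enough.

2. Load it on every gel beside the infected and uninfected samples, because migration varies between gels.

3. Run 20 µg per lane well into a 12% Bis-Tris gel and scan below saturation. Bands 1–2 kDa apart otherwise merge.

4. Redraw each box around only the band level with the standard. This step matters most. Expect the upper band, but verify it, since evidence for the doublet is limited. A lone band could be either species or both, so settle doubtful alignment by mixing standard and sample in one lane.

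5. Divide band/actin by the same ratio in that harvest's uninfected well. If the uninfected signal is at background, report band/actin alone to avoid dividing by noise.

6. Record the other band separately as unassigned, because its activity is unknown. For scans lacking a standard, write only "an approximately 30 kDa GSDMD fragment."

7. Include M. smegmatis before connecting either band to virulence, since nonpathogenic mycobacteria can induce both.

8. Before claiming pyroptosis, measure LDH release after GSDMD knockout or inhibition, because cells with cleaved GSDMD may die by another route. Confirm similar bacterial uptake so the comparison is fair. Check that any inhibitor still prevents LPS plus nigericin killing after an equally long incubation, since it may lose activity.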